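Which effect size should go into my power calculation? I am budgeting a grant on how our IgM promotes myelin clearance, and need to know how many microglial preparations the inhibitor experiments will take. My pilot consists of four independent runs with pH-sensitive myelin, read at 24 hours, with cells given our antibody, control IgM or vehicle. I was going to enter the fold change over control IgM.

Use antibody over vehicle. Control IgM can itself depress 24-hour uptake, so your fold change could leave you underpowered or chasing nonexistent stimulation. If the control halved uptake, an inactive antibody would appear to double it.

Calculate background-subtracted antibody/vehicle, control/vehicle and antibody/control within each run, then obtain confidence intervals from the log ratios. Plan around stimulation only if the antibody/vehicle interval lies above 1. Specificity additionally requires antibody/control to pass. Evidence for suppression is limited to one laboratory's control product, so let your own control/vehicle ratio show whether it applies.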